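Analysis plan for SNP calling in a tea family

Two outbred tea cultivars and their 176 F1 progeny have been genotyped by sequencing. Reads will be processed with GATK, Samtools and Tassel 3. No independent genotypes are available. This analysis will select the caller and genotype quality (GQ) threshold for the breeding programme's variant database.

The primary outcome will be minor-allele calls at sites with observed heterozygosity below 0.2, which are presumed monomorphic. Heterozygote overcalling can multiply spurious SNPs there despite stringent GQ, while leaving shared segregating markers looking sound.

All remaining sites will be classed as AA×aa (heterozygosity above 0.8), AA×Aa (0.2–0.8, minor allele frequency ≤0.37) or Aa×Aa (0.2–0.8, frequency >0.37). Parental and progeny genotypes contradicting each class will be reported separately.

Each caller's full output will be scored at several thresholds, and selection will compare errors at equal call totals in the last two classes.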